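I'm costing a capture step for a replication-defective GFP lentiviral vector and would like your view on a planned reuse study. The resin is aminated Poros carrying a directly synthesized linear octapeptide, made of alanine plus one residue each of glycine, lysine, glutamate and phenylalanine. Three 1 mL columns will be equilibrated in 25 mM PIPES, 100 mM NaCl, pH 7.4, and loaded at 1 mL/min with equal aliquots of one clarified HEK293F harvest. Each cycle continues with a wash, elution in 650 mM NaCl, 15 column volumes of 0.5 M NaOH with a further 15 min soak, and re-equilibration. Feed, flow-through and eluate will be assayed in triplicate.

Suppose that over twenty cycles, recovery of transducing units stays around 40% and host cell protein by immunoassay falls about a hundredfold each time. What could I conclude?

Each cycle exposes the resin to 0.5 M NaOH for about 30 minutes if the flow stays at 1 mL/min, giving roughly ten hours in total. That could damage a protein ligand, but this short peptide has no fold to lose and lacks the most alkali-sensitive residues, such as asparagine, glutamine and cysteine. Slow backbone hydrolysis or racemization is possible, but damage sufficient to matter at your load would appear as more vector in the flow-through, falling recovery or poorer protein clearance. Steady recovery and clearance on three columns given the same feed argue directly against that.

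You could conclude that the resin tolerates at least twenty cycles of this process at the tested load, delivering about 40% functional recovery and about 2 logs (99%) of host cell protein removal. For costing, spread the resin price over twenty uses as a demonstrated lifetime, and budget about 2.5 transducing units of feed for each unit eluted.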